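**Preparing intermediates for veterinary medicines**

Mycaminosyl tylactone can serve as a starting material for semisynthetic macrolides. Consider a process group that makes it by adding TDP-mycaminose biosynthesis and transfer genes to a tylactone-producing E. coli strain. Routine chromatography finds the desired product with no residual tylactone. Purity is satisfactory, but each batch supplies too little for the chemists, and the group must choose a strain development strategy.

Benchmark the producer against a matched strain without sugar genes before choosing a target. Using separately calibrated, recovery-corrected molar concentrations, divide its glycoside plus aglycone by the benchmark's aglycone. This ratio, R, reveals what purity conceals: a sugar pathway can suppress most polyketide production while fully glycosylating the remainder. Its reciprocal indicates approximate room for improvement.

Where R is well under one, begin by removing competition for TDP-4-keto-6-deoxy-D-glucose, the precursor of mycaminose. Disable any rmlC, wecDE and vioAB genes, leaving rmlA and rmlB functional. Such deletions can raise titre by an order of magnitude, whereas individual synthase refinements generally give less than a doubling. Include additional tenfold and hundredfold sample dilutions to keep readings in range. Afterwards, test higher sugar gene dosage in the deletion host, and then refine the synthase.

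These expectations rest mainly on desosamine production and need confirming for mycaminose. Assess each strain's absolute glycoside titre against its parent's in biological triplicate, and recompute R. Less benefit is likely when R approaches one or the host already lacks the competing pathways.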